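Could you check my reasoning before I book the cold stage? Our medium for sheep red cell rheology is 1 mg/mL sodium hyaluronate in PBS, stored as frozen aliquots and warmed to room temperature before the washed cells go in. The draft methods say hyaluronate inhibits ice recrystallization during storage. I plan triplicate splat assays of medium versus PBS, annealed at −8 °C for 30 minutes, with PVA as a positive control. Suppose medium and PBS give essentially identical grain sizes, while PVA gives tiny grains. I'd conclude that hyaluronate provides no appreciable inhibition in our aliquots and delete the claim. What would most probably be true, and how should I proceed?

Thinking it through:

Strong recrystallization inhibition usually requires some specific interaction with ice, as PVA has. Hyaluronate is highly hydrated and raises viscosity, but neither property makes it a potent inhibitor, so at 1 mg/mL I would expect grains much like those in PBS.

Could the assay be missing real activity? If the wafers barely coarsened, everything would look alike, but tiny PVA grains beside larger PBS grains show that growth occurred and inhibition was detectable. PBS supplies enough salt to maintain liquid between grains at −8 °C, which also avoids the spurious inhibition that many solutes produce in pure water. The sample is the actual medium, so concentration, molecular weight and buffer all match. Triplicates might miss a slight effect, but the conclusion only concerns an appreciable one.

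The aliquots do freeze more slowly and presumably sit colder for longer. Their unfrozen fraction would be more concentrated and viscous, which might slow coarsening somewhat. A short anneal cannot exclude that, but the possibility is no evidence for the drafted claim. Nor does anything in the rheology depend on it, since the cells enter after warming and never encounter ice. Any benefit of hyaluronate to those cells would need another explanation.

With that outcome, I would be fairly sure that hyaluronate has no appreciable recrystallization inhibition activity in this formulation. Book the stage, run the assay as planned, and delete the claim if the grain sizes match. The methods can simply state how the medium was stored and thawed.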